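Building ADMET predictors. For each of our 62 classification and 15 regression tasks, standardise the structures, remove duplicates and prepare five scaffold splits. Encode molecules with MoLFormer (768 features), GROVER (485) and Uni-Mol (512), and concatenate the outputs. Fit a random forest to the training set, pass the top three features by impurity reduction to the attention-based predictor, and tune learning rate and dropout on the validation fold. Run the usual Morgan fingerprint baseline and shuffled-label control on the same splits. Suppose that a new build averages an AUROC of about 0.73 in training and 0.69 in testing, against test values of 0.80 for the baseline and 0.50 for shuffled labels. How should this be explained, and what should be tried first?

Learned embeddings spread chemical information across many dimensions. They are redundant enough that heavy pruning can be harmless, but this build keeps just three of 1,765 features, under 0.2%, and attention cannot recover what was discarded.

The scores point to underfitting from that bottleneck. Even the training AUROC of 0.73 falls below the baseline's test value of 0.80, and the gap to testing is small. The baseline shows that the splits are learnable, while shuffled labels give chance, as they should.

First, retain more features, comparing 30, 100, 300 and all 1,765 on the validation folds. Training and test scores should rise together. Retune learning rate and dropout afterwards.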